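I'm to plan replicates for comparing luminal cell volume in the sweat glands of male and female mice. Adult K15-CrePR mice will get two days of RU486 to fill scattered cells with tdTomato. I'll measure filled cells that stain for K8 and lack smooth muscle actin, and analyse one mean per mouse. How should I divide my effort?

Pseudoreplication is already dealt with, since each mouse contributes one value.

I do pause at a driver used in adults, because markers can include unexpected cells outside their validated setting. A supposedly brain-specific fly driver can produce a false sleep rebound, probably through nerve cord neurons. K15-CrePR can be luminal-specific in pups yet also mark adult myoepithelium, though labs' results are mixed and tracers should check theirs.

That trap needs the driver to define identity. Here, two independent stains identify every measured cell, and I claim nothing about ancestry.

I'll keep adult induction, estimate between-mouse variation from a small pilot, and set group sizes by the usual power calculation, favouring more mice over more cells per mouse.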